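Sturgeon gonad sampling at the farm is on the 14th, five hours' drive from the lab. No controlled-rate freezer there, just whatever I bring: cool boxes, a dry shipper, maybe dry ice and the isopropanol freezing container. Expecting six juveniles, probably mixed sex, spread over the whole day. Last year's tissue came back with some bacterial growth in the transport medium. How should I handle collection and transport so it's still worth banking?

I'd bring the tissue back chilled and freeze it in the lab that night or next morning. Immature sturgeon gonad generally tolerates a day in cold medium, and the lab is a cleaner place to work.

1. Take sterile L-15 or PBS adjusted to about sturgeon plasma osmolality (roughly 250 to 280 mOsm/kg), with 100 U/mL penicillin, 100 µg/mL streptomycin and 50 µg/mL gentamicin. Aliquot it beforehand, with separate wash tubes for each fish.

2. Ask the farm to withhold feed for one or two days, and kill each fish only when you're ready for it.

3. Wipe off the mucus, disinfect the belly with 70% ethanol, and use separate sterile instruments for skin and gonad. Avoid nicking the gut. Skin, gut contents and warm transport are the likeliest sources of last year's problem.

4. Trim off fat, rinse three times, and put pieces of about 5 mm into at least ten volumes of medium. Use two tubes per fish and never pool. Fix a piece for histological sexing and keep a fin clip in ethanol.

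5. Hold at about 4°C with a logger, keeping tubes clear of frozen packs and meltwater. Change the medium before driving home.

6. At the lab, wash again and process the oldest first. Equilibrate 2 to 3 mm pieces for 15 to 30 minutes on ice in medium containing 1.5 M ethylene glycol, 50 mM glucose and 0.5% BSA. Cool at about 1°C per minute to minus 80°C, then transfer to liquid nitrogen.

If you can't freeze within about 24 hours, do it at the farm with the isopropanol container buried in dry ice for four hours, then use the charged dry shipper. Rehearse this first, and batch the samples, since the container must rewarm between runs. Keep dry ice ventilated and out of the passenger compartment.

Culture some transport medium and test-thaw one vial per fish before counting it as banked.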